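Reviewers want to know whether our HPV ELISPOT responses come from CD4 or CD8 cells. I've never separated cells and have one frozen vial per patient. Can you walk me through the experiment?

I'd split each vial into mock-depleted, CD4-depleted and CD8-depleted PBMCs using magnetic beads, then see which depletion removes the response. This is easy to learn and retains antigen-presenting cells. Practice first on healthy donor cells with a known response.

Thaw with DNase, rest as in your original assay, and count. Allow about 8 to 10 million viable cells, giving the depletions extra to cover losses. With Miltenyi MicroBeads, use 80 µl cold separation buffer and 20 µl beads for up to 10 million cells. Refrigerate for 15 minutes, wash, and run through a prerinsed LD column in the magnet. Keep the flow-through and washes, since those are your cells. Treat the mock identically without beads.

Resuspend in medium and plate each fraction with HPV peptides and DMSO control in triplicate, plus one PHA well. Use your original peptide dose and cell number, typically 200,000 per well. Stain leftovers for CD3, CD4 and CD8, aiming for over 95% depletion and using the percentages to account for enrichment of the remaining subset.

A response lost with CD4 depletion but retained with CD8 depletion is CD4-mediated, and vice versa. Partial drops in both suggest a mixture.

If cells are short, run only mock and CD8-depleted fractions against each patient's best pool. Use anti-CD8 Dynabeads for this and you can also plate the captured CD8 cells, beads attached, since they respond to peptides up to about 18 residues without added antigen-presenting cells. Sensitivity for weak responses is uncertain, so check against CD4-depleted PBMCs in your practice run. Don't reverse the separation, as bead-bound CD4 cells can respond poorly.

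Intracellular cytokine staining identifies both subsets without separation, but is better reserved for strong responders, as HPV responses are often too weak.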